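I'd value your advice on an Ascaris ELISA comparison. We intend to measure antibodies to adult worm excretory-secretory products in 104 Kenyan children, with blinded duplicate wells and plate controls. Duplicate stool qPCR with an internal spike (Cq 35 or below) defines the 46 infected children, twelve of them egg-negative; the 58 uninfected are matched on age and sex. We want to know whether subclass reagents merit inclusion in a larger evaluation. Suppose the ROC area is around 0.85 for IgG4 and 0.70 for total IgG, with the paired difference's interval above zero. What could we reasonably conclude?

You could conclude that IgG4 distinguishes currently infected from uninfected children better than total IgG in this population, and that subclass reagents merit a place in the larger evaluation.

The paired difference is the right test, because both assays are judged on the same children against the same reference, and its interval excludes zero. An area of 0.85 means that a randomly chosen infected child reads above a randomly chosen uninfected child about 85% of the time, compared with 70% for total IgG. With your numbers, the 95% interval for IgG4 would be roughly 0.77 to 0.93. The advantage also makes biological sense, as IgG4 is favoured by sustained helminth exposure and tends to be less cross-reactive.

Might the twelve egg-negative children distort this? To manufacture the advantage, they would have to be wrongly classified and also read selectively high for IgG4. Duplicate qPCR with a Cq limit makes light infections missed by microscopy much the likelier explanation. Such children would, if anything, have weaker antibody responses and pull both areas down. They belong in the infected group, and moving them to the controls would penalise an assay for detecting real infections.

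Take IgG4 forward with total IgG as the comparator. Use these data to choose a provisional cutoff, then fix it in advance and estimate sensitivity and specificity in the new children.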